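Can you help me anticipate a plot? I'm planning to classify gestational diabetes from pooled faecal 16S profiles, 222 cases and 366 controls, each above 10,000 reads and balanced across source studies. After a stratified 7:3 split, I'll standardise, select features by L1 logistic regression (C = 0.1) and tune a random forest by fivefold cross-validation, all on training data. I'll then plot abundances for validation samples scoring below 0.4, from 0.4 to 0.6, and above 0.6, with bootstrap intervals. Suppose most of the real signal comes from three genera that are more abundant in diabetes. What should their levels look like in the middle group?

Your split leaves about 412 training and 176 validation samples. If the three genera drive the forest, its score should rise with their abundance, so the bins will sort samples along that gradient.

One concern is that the L1 penalty might discard them. With the usual summed-loss convention, C = 0.1 admits standardised features whose correlation with the remaining outcome variation exceeds roughly 0.05. A useful genus at around 0.2 clears that easily, although some noise will too. Sequencing depth is also unlikely to flatten the pattern, since even 0.1% abundance yields about ten reads at your minimum depth.

The bins could also run short of samples. Forest scores tend to cluster near the prevalence, here 38%, so I would roughly expect 40 to 70 samples in the middle and perhaps only 15 to 30 above 0.6. That mainly widens the top group's intervals.

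Expect the middle group's average levels to be intermediate for all three genera, above the low-score group and below the high-score group, though not necessarily halfway. Individuals will overlap, and some will be high in only one genus. Because the scores are built from these abundances, that gradient does not itself establish an intermediate disease state.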